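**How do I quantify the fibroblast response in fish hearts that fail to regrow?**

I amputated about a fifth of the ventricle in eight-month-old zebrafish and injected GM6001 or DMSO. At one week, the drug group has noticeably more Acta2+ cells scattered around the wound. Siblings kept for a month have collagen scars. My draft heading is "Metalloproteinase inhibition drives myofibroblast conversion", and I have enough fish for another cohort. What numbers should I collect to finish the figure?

**Best answer**

Establish what those cells are before keeping that heading. In this model, the additional interstitial Acta2+ cells under GM6001 do not carry a col1a2 fibroblast reporter, so you could be attributing virtually the entire effect to the wrong population. The scar makes the story convincing without identifying any cell.

Your controls are easy to misread too. Fibroblasts in normally regenerating hearts become activated, expressing more postnb and fn1a/b, without any detectable increase in acta2.

I would run the next cohort this way:

1. Use col1a2 or tcf21 reporter fish and stain for Acta2 and nuclei. Add an endothelial marker such as fli1a, since endocardium also transcribes col1a2 and pdgfra. Endothelium accounts for nearly half of uninjured ventricular cells, whereas fibroblasts and epicardium, which both express tcf21, total only a percent or two.
2. Collect uninjured hearts, plus DMSO and GM6001 hearts three and seven days after surgery.
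3. Verify staining in vascular smooth muscle, then leave vessel-associated Acta2+ cells out.
4. Sort approximately 650 cells per heart into reporter-only, Acta2-only, double-positive and negative categories.
5. Calculate the fibroblast share as double-positive cells divided by all scored Acta2+ cells. It will probably be close to zero, but your data decide. Back up missing overlap with lineage tracing or a second fibroblast marker.
6. Quantify activation from fibroblast numbers and their postnb and fn1a/b expression.

For now, write "more interstitial Acta2+ cells of undetermined identity", adding that such cells lack a fibroblast reporter in this model and do not demonstrate activation. Don't retreat to "myofibroblast-like" or suggest that they contract or build the scar. An endocardial origin is possible but unproven, and fibroblasts might still contribute to scarring without Acta2.

The evidence is narrow, comprising expression data and first-week co-staining with a single reporter and a nonspecific drug. Your one-month time point needs its own overlap test.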